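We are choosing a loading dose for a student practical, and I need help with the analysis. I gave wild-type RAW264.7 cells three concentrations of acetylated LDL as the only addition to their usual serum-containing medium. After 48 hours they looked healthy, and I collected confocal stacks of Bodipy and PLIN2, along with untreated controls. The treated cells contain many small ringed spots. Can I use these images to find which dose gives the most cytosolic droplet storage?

Yes, your two channels are enough. PLIN2 rings can mislead when the cargo may impair lysosomal processing, as with cholesteryl hemisuccinate-enriched LDL, where they can surround apparently endolysosomal lipid. Labs disagree about that effect, so check with a LAMP-2 co-stain if you ever use such particles.

Your cells received acetylated LDL alone. They hydrolyze its esters in lysosomes and re-esterify the cholesterol for cytosolic storage, which is why this treatment is the standard control for true droplets. You can read PLIN2 in the ordinary way.

Outline each cell and segment the Bodipy spots with one threshold across all doses, using the untreated cells to judge background. Confirm PLIN2 rings in single slices and count the ringed spots as droplets, noting any too small to score. Sum their volumes per cell, average within each independent culture, and plot the means against concentration. For the practical, choose the dose that gives the largest droplet volume while the cells stay healthy and individual droplets remain easy to distinguish.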